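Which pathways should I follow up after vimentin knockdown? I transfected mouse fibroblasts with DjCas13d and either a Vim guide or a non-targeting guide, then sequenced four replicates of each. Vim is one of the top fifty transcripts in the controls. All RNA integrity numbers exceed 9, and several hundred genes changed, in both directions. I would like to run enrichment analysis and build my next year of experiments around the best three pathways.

Running enrichment now could give you three convincing pathways that reflect the enzyme instead of vimentin. Cas13d cleaves bystander RNAs once it binds its target, and a message as plentiful as Vim activates it heavily. DjCas13d can then alter hundreds of genes with no visible rRNA damage. Your control leaves the enzyme idle, and extra replicates would only make the artifact more significant.

Rebuild the gene list before ranking anything:

1. Add the Cas13d sequence to your reference and see whether its transcripts dropped in the targeted samples. A drop is a warning.
2. Repeat the targeting and non-targeting conditions with hfCas13d and the same spacers. For any target in the top 5%, it is worth a small loss of knockdown to get far fewer spurious changes.
3. At similar knockdown, distrust genes that moved only with DjCas13d, and run enrichment on the hfCas13d results.
4. Verify the leading pathways with CRISPR interference, since hfCas13d is not perfectly clean either.

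Not every lab finds this ranking, so let that comparison test it in your fibroblasts.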